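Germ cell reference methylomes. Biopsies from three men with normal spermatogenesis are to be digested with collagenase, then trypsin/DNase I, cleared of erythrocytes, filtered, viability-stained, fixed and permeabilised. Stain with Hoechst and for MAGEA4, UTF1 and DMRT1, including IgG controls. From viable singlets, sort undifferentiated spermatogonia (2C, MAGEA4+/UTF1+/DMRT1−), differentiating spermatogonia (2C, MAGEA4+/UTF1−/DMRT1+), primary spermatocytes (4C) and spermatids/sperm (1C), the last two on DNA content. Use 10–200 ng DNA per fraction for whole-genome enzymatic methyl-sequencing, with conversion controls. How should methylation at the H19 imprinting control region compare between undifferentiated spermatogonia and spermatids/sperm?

The H19 control region acquires its paternal methylation before adult spermatogenesis, so both copies in a spermatogonium should already be methylated. Ploidy therefore does not affect the percentage.

The fractions are selected differently, however, so contamination need not cancel. Somatic cells are about 50% methylated here and share the 2C gate with spermatogonia, which could mimic a gain of methylation during differentiation. Yet 5% somatic DNA would lower the reading by only about 2.5 percentage points, and a 20-point difference would need roughly 40%. That is implausible after selecting MAGEA4+/UTF1+ singlets. The 1C gate has no marker, but intact somatic cells fall outside it, and viability gating limits dying cells and debris. Maternally methylated regions such as MEST and KCNQ1OT1, which should be near zero in germ cells, provide an internal purity check.

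Differences in DNA input or fixation could also affect enzymatic conversion unequally. Such errors should amount to a few points at most, and the conversion controls would expose a substantial reaction failure.

Both undifferentiated spermatogonia and spermatids/sperm should therefore be almost fully methylated at the H19 control region, roughly 90% or higher, with no meaningful difference between them.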